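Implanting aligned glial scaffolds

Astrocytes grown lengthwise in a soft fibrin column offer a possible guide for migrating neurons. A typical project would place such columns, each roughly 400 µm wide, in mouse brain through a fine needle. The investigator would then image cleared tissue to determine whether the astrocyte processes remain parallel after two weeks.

The needle tip should be covered on the way in. With agarose-encased dopaminergic grafts in rat brain, open needles occasionally produce immediate compression and wavy axons, and a narrow bore with gentle release does not ensure protection. Sheathed grafts keep their organization without visible compaction. Support for both statements is limited to qualitative histology, without a controlled comparison. For fibrin in mice the matter is unsettled, so assume that lost alignment could originate in surgery.

For a needle of 534 µm outer diameter, heat-seal one end of 2 cm of Isoplast 2510 tubing (559 µm bore). Trim the seal to 0.5 mm and weaken it with three lengthwise cuts. This sheath adds about 150 µm of width, with uncertain consequences for brain injury. Fit it over the loaded needle, open the dura and descend. With the needle fixed, draw the sheath upward to burst the seal, then remove both over an immobile plunger.

Clear the first few brains immediately, leaving the scaffolds uncut. Expect straight, uncompacted columns, and on finding them, implant the two-week group the same way.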